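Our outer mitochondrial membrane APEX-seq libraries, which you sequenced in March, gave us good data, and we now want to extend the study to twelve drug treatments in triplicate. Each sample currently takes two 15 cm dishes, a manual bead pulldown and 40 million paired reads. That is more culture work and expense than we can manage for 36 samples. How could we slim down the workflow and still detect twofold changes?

I'd move to one 10 cm dish per sample, do the pulldowns on a 96-well magnet, and make early-barcoded 3' libraries with UMIs, sequenced to 5 to 10 million reads each. Triplicates should still detect twofold changes in moderately and highly expressed genes, though you'll lose isoform information and some rare transcripts.

Check the depth first by downsampling the March data to 5 and 10 million reads and using the replicate variance to estimate power. Then pilot the smaller format with vehicle and puromycin, which releases translation-dependent transcripts from the membrane. If complexity falls too far, use one 15 cm dish. If you currently use biotin-phenol, test biotin-aniline too, since it labels RNA more efficiently. Try biotin-aniline at 5 mM as well as the usual 0.5 mM, since higher recovery could offset the smaller dish. Keep it if enrichment over a nuclear transcript holds and the gain justifies the probe cost. Avoid 5 mM biotin-phenol, which captures more off-target RNA.

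Run three batches, each containing all twelve drugs and two vehicle controls, for 42 pulldowns in total. Stagger dishes to keep the peroxide pulse exact, freeze the lysates, and capture each batch together with a multichannel pipette. One no-peroxide control per batch is enough.

Keep an input for every sample, because a drug that changes abundance can otherwise look like one that changes localization. Inputs are cheap with pooled barcoding, but pool them separately so they don't swamp the pulldowns. If you only care about a few dozen transcripts, a targeted panel would be cheaper still.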